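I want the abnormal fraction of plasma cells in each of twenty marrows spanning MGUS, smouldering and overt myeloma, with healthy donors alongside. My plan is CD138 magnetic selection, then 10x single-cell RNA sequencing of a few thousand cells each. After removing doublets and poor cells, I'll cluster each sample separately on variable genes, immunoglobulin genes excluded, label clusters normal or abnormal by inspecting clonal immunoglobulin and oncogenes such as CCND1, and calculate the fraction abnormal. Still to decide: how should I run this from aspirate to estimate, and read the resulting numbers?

Abnormal cells divided by all retained plasma cells gives each marrow's abnormal fraction. Process aspirates promptly and identically, select, sequence, discard non-plasma clusters, then label and report binomial intervals. Expect approximately zero in donors, mixtures in MGUS, and mostly abnormal cells in overt myeloma.

Mislabelling could distort this if whole clusters were ambiguous. However, a clone shares one light chain and V gene, whereas normal plasma cells mix kappa, lambda and many V genes. Because immunoglobulins were excluded from clustering, they check the labels independently, supported by oncogene expression. Stray cells should shift estimates by only a few points. The fractions therefore stand as the clonal share of recovered plasma cells.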